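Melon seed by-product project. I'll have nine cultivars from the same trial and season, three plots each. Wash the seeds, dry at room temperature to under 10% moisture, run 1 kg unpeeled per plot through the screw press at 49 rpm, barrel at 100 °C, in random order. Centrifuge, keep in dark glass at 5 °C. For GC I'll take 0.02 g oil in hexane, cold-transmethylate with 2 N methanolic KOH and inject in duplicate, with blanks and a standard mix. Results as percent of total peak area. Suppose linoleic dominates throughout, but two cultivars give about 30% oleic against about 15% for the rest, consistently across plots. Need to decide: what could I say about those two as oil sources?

The difference to be explained is about 15 percentage points of oleic acid, so any artefact must be of similar size and recur in the same two cultivars.

Heat could preferentially destroy linoleic acid. However, raising oleic from 15% to 30% by that route would require losing half of all the fatty acids. Oil contains roughly 3.4 mol of fatty acid per kilogram, whereas a peroxide value of 10 meq/kg represents about 5 mmol/kg, a fraction of one percent. Seconds to minutes in a press near 100 °C falls far short of the damage needed. Selective extraction is similarly small, because pressing expels bulk liquid storage triglycerides with little sorting by fatty acid.

Oil retained in the press could carry over between samples. A kilogram of seed should yield roughly 150–300 g, against perhaps 10–20 g retained. That would move a profile by about one or two points at most and, with random order, would blur cultivar differences rather than create them.

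Cold methanolic KOH does not methylate free fatty acids, but these should be only a percent or two of oil from sound, dried seed. The 20 mg sample contains about 70 µmol of fatty acid, while a typical 0.2 mL of reagent supplies roughly 5 mmol of methanol and 400 µmol of base, so the reagent will not run out.

The two cultivars can therefore be described as giving linoleic-rich oils with about twice the oleic proportion of the other seven, under this trial's conditions. They are promising where more monounsaturated oil is wanted, though far below high-oleic oils at roughly 70% or more. If oleic mainly replaces linoleic, somewhat better oxidative stability is likely, subject to antioxidant content and a direct test. Peak percentages do not measure oil yield, so ranking them commercially also needs oil recovered per kilogram and confirmation in another season.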